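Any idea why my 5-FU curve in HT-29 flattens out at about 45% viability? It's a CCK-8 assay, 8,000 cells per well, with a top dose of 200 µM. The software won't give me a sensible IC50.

My best bet is that the plateau is real. 5-FU is largely cytostatic over short exposures, and arrested cells still reduce CCK-8. At 8,000 per well, your controls may also be reaching confluence or saturating the assay, inflating apparent viability.

Try 2,000 to 3,000 cells per well with 72 to 96 hours of drug, developing until controls read about 1 to 1.5. Read a spare plate at dosing too. A plateau at or above that starting signal suggests arrest, while one below it indicates cell loss. If wells look much emptier than they read, switch to SRB or counts.

For the existing data, fix the top at 100% and let the bottom float. Report the relative IC50 (around 72% viability) alongside the plateau, since the 50% crossing will be unstable.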